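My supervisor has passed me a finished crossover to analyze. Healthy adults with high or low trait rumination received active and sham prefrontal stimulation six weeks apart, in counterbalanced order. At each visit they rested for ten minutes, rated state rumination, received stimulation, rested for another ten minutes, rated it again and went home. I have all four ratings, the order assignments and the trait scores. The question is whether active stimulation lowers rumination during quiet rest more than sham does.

The schedule resembles designs in which the second visit causes trouble. That happens when a social stressor is repeated to provoke rumination. Reliable increases over an early baseline can then all but vanish, and a fall before the stressor can mask whatever rise remains. In such a design I would want a rating just before the stressor and a check against both baselines.

These volunteers only rested and received stimulation. Nothing was supposed to provoke rumination, so there is no induction that could fail on repetition. The two ratings follow matched rests and bracket the very thing being tested. I can use both visits in a standard crossover analysis.

1. I will check questionnaire scoring, missing ratings and order assignments, then plot each person's raw scores by treatment and visit.

2. I will calculate post minus pre for every session, and subtract each person's sham change from their active change. Negative values will favor active stimulation. Any settling that comes from sitting quietly should occur under sham too, so this contrast allows for it.

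3. I will fit the session changes in a mixed model with treatment, visit, order and trait group as fixed effects and participant as a random intercept. The visit term handles ordinary differences between a first and second appointment.

4. I will inspect residuals and influential observations. If the protocol asks whether high ruminators benefit more, I will add the interaction between treatment and trait group.

5. I will report the active-minus-sham estimate in scale points, with its 95% confidence interval and the means for each condition.

If scores fall further under active stimulation and the interval excludes zero, I can read that as evidence of lower resting rumination in these volunteers. The within-person comparison remains the primary analysis, as planned.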